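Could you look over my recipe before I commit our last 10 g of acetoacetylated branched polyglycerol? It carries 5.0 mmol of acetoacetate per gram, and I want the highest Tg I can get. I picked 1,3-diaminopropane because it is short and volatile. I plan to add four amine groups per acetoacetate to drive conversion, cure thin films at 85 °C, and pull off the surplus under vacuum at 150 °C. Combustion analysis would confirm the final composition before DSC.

Cut the feed to about 1.0–1.2 amines per acetoacetate, which is 2.5–3.0 mmol of diamine per gram of your resin.

At four, many molecules attach by one end. Your plan relies on those becoming bridges during stripping, but this diamine's free end can apparently attack its own enamine and close a six-membered aminal. That ring uses up a site, connects no chains and persists through the bake, so expect a lower Tg. Combustion analysis could still show about one nitrogen per site.

Before using the whole batch, cast small films at 1.0, 1.2, 1.5, 2.0, 2.5 and 4. Make a matching set with a long ether diamine, whose Tg should level off. Record each transition's position and width, and scale up at the diaminopropane maximum.

The ring explanation is probable rather than proven, so compare infrared spectra before and after stripping. An ester band returning at 1739 cm⁻¹ with one near 1238 cm⁻¹, but without the ketone at 1714 cm⁻¹, supports it. Judge crosslinking itself by swelling or rubbery modulus.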